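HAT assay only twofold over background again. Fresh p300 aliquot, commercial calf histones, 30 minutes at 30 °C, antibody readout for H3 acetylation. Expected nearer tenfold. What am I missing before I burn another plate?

My best bet is that the calf histones are raising your background. They come from tissue and are already acetylated, so the antibody sees plenty of signal before p300 does anything. They may also supply less H3 than you think. Even the arginine-rich fraction (type VIII-S), traditionally called H3, can be mostly H4, H2A and H2B, though lots may differ. Swap to recombinant H3 or an unmodified H3 tail peptide that covers your antibody's site.

Before using a whole plate, run a few wells each of calf histones and recombinant H3, with the complete reaction, no enzyme and no acetyl-CoA, plus a blank without substrate. If the calf histones without enzyme read well above recombinant H3, you have your answer. If even the blank is high, dilute the antibodies, wash more and block with BSA.

If the background is low and only the calf reaction is weak, check its H3 content by blotting for total H3 against recombinant standards. If both complete reactions are weak, suspect the acetyl-CoA, which hydrolyses with storage and at alkaline pH. Use a fresh stock at 20 to 50 µM, and keep single-use aliquots at -80 °C in water or mildly acidic buffer. A reasonable reaction buffer is 50 mM Tris pH 8.0, 10% glycerol, 0.1 mM EDTA and 1 mM fresh DTT, with salt at 50 mM or below. Keep the p300 on ice and dilute it just before use. Your time and temperature are fine.

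Check which mark the antibody recognises, too. p300 favours H3K18 and H3K27, whereas many general acetyl-H3 antibodies were raised against K9 and K14, and K14 is already well acetylated in tissue histones. An H3K18ac or H3K27ac antibody should give a wider window.

If it still stalls at twofold, try a threefold dilution series of enzyme at 10, 30 and 60 minutes, and confirm that the raw readings are within the reader's linear range, since saturation compresses the ratio. A western of the same reactions makes a good fallback. A strong increase in the H3 band points to the plate detection, while little change on recombinant H3 with fresh acetyl-CoA means it is time for a different lot of p300.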